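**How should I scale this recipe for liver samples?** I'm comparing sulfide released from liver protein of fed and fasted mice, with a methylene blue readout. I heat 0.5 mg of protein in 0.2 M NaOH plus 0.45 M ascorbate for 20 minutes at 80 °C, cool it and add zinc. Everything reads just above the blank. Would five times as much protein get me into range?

That much would overload the assay. Keep 0.5 mg and drop the ascorbate. You don't need a reducing agent here, and this one costs you a lot of signal in NaOH at 80 °C. Adding zinc after cooling also throws away roughly four fifths of the signal.

Mix your 50 µL sample with 100 µL of 0.4 M trisodium phosphate (replicates agree better than with NaOH), 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. Only then heat it, capped and shaking, giving it 45 minutes at 95 °C.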